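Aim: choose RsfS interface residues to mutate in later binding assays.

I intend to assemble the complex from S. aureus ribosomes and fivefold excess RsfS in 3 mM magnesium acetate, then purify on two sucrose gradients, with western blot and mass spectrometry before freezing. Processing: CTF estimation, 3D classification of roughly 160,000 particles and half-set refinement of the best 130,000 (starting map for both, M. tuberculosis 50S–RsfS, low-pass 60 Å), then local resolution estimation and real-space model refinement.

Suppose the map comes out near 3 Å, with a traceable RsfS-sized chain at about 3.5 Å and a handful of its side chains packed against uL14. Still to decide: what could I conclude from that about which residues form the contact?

Let's start with whether we believe the density, because our reference already contains RsfS, and noisy particles can align to reproduce a reference. For that to fool us here, the starting map would have to supply a backbone path and side chains. At 60 Å, it holds little more than the outline of the 50S, and a protein of roughly 13 kDa is at most a slight bulge. Alignment is driven by the massive rRNA core, and the half-sets must recover the fine detail independently. Bias might nudge early classification, but it won't give us a traceable chain at 3.5 Å. Western blot and mass spectrometry after two gradients also tell us independently that RsfS stayed with the particles.

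Next, we ask how precisely we can read the contact. The number that matters is the local 3.5 Å. At that resolution we can usually place bulky side chains, while rotamers are less certain and acidic side chains are often weak. A register slip of just one residue would change our mutation list, but that is unlikely with a continuous trace, a known fold and aromatic landmarks that fit the S. aureus sequence. We can check those landmarks on either side of the contact in both half-maps.

So we can conclude that RsfS binds uL14 on the S. aureus 50S, and that the resolved, packed side chains are interface residues. Our list may miss poorly resolved contacts, and individual hydrogen bonds remain tentative. We should choose the conserved residues that bury the most surface against uL14, avoiding those that mainly support the RsfS core, and make alanine substitutions or charge reversals, with a distant surface mutant and a folding check for comparison. The binding assays will then tell us how much each contact contributes.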